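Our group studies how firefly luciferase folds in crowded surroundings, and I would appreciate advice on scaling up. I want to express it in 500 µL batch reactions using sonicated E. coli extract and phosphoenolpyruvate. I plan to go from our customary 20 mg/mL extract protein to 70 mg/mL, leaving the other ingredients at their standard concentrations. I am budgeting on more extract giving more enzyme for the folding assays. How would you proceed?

Don't budget on that gain. At standard nucleoside triphosphate (NTP) levels, concentrating the extract lowers batch yield, and this happens with sonicated extract too. My money is on the extra extract chewing through nucleotides faster than the recipe allows for.

Raising NTPs recovers yield for GFP in small reactions with lysozyme, osmotic shock and freeze-thaw extract, so that would be my first try for your enzyme, extract and volume.

Define 1× as 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. In small tubes, compare 1×, 2× and 3× at both 20 and 70 mg/mL. Extend the concentrated series to about 6×, because phosphoenolpyruvate has its own optimum. Add a concentrated 1× tube with less magnesium, in case that does the job. Score luciferase by blot, so that folding differences don't confuse the yield comparison.

Even a tuned reaction is unlikely to outproduce your dilute one by much. Keep standard NTPs for dilute controls, and confirm the best concentrated condition in one 500 µL reaction before committing the remaining extract.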